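Can a longer experiment yield less evidence? In pooled stem cell screens, it can. Potent differentiation genes alter expression within a day, but the cells carrying them then divide slowly and die more often. After several days, their neighbours have taken over and the best hits may be too scarce to score.

Small clots injected into the artery feeding a rat's brain also become uncountable. They lodge in vessels but are cleared within a day, by a route still unknown. In each case the useful observations belong to a limited window, and extra sampling outside it cannot recover them.

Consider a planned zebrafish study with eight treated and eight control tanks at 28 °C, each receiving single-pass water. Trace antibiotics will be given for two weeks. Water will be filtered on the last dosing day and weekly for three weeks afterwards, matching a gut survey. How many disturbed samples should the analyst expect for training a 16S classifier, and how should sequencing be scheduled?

The tempting count is 32, but it assumes that an induced state survives through weeks of turnover. Where affected material is continually lost, later observations carry less of the effect. Here the altered bacteria may be removed like the clots and supplanted like the differentiating cells. As many as 24 supposed positives could resemble controls, inflating the apparent training set and probably causing false alarms.

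Carp tank water can lose its shift within a week of washout, probably through exchange, although the skin remains altered. Warm zebrafish tanks need their own measurement. Budget provisionally for eight positives, and sequence the last dosing day first, since low doses can take two weeks to become clear. Then add a pre-dose baseline and the first washout week, keeping other filters frozen. Using training tanks only, count a date as disturbed when it diverges from same-day controls, and omit ambiguous sets.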